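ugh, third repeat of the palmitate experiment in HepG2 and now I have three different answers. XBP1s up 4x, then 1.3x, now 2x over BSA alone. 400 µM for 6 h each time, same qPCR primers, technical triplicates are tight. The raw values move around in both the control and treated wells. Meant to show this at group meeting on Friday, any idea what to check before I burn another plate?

My bet is a shifting baseline, since your controls move too. Check in this order:

1. Plot control and treated ΔCt separately for each run. If the reference Ct is what wanders, rerun all the cDNAs on one plate with a second reference gene.
2. If control ΔCt varies, compare confluence and time since feeding, as crowded or starved cells splice XBP1. Check seeding times too, since replating briefly raises splicing in some cells, though HepG2 may not be affected. Standardise on about 70% confluence, seeded at least 24 hours ahead and fed the day before.
3. If treated ΔCt varies independently, suspect the palmitate-BSA complex. Use one clear, aliquoted batch with fatty-acid-free BSA, a fixed ratio and matched vehicle.

Next time, add medium-only and thapsigargin wells to expose BSA effects and confirm responsiveness. For Friday, show all three as paired points. They all go up, averaging about 2.2-fold geometrically, though the size is still uncertain.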